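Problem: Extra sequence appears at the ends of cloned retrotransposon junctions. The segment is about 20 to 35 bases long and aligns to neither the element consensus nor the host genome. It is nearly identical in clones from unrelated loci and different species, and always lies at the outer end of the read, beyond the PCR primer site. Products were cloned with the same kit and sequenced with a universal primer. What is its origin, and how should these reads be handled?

This is almost certainly cloning vector, specifically the stretch of polylinker between the universal primer site and the insert. A universal primer anneals within the plasmid, so each read passes through vector before reaching your PCR primer. That explains both its position and why it is the same across loci and species.

To confirm, align a few of the segments to the kit's vector sequence in both orientations. They should match right up to the cloning site. NCBI VecScreen is also useful, although matches this short can score weakly. If the vector doesn't match, check any adapters or linkers used in the junction PCR, then the primer order sheets for added 5' tails. If it remains unidentified, sequence one clone with an insert primer pointing outward to see how the segment joins the backbone.

The reads are usable once trimmed. Keep the original traces, locate the PCR primer at each end, and remove everything outside them. Cutadapt or the vector trimming in Geneious will do this in bulk. Search both orientations, since TA and blunt inserts can go in either way, and allow about 10% mismatch because the first bases of a Sanger read are poor. With TA cloning, a single extra base at the boundary is expected and should go too. Remove the primer sequences as well before calling variants or calculating divergence, since they reflect the oligo rather than the template.

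Then realign and check that each read passes from element into host flank, and assess target-site duplications or untemplated bases only on the trimmed sequence. Set aside clones with an internal primer or vector match as possible concatemers or chimeras. If any untrimmed sequences have already been deposited, correct those records, because the shared segment will produce false matches between unrelated loci.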